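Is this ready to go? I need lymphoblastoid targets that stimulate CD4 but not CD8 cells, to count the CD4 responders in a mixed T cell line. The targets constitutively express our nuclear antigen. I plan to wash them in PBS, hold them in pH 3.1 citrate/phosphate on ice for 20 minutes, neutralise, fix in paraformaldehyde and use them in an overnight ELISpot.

Best answer: The plan depends on a treatment sparing one thing while removing another. Selectivity known under one set of conditions needn't hold under others. Class II's reputation for acid resistance concerns washes of one to three minutes. With yours, you risk blank targets and a false conclusion that CD4 responders are scarce.

Twenty minutes on ice at pH 3.1 can remove essentially all recognition of both classes, though the reason is unknown. Unfixed cells survive and present again, making this a good way to time class II replenishment without the days of lag that induction adds. Fixed straight away, they stay blank. For your count, deplete CD8 cells from the responders and use unstripped targets, keeping the stripped ones only as a candidate negative for both classes.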